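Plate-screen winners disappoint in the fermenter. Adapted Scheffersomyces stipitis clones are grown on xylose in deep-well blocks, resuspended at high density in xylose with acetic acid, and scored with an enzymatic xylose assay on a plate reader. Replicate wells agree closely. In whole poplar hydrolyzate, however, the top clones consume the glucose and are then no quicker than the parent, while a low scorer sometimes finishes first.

The usual first response is to add replicates or adjust shaking. Aeration is worth checking, but neither change helps if the screen omits the trait that matters. Cells raised on xylose arrive ready to use it, whereas fermenter cells must gear up for it after glucose, with acid present. Different clones may excel at each task.

To check, inoculate two seed blocks with the same clones and parent, one containing 50 g/L glucose and the other 50 g/L xylose. Spin them down at comparable growth stages, verifying that sugar is still present. Wash without sugar and resuspend at OD 40–50 in 60 g/L xylose with 0, 5, 10 or 15 g/L acid, keeping pH and aeration uniform.

Sample immediately and again at one fixed time before any well is depleted. Divide the concentration drop by time and average biomass concentration, leaving the lag in. Score each block against its own parent wells.

If the order changes, follow the glucose block for this feed and retest its leaders in hydrolyzate. This cause is not widely documented, so look elsewhere if both blocks agree.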